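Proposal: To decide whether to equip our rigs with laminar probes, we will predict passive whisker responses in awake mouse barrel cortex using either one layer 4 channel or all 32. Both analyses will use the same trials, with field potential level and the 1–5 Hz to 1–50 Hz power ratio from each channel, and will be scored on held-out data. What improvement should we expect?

Review: Differences between animals would ordinarily cloud an equipment comparison, but both analyses share their trials.

They also share a preprocessing choice developed for a different condition. When such a choice discards information, repeating it at more sensors is unlikely to bring that information back. Here every channel is reduced using a band from anesthetized recordings, which is probably too narrow to distinguish waking states well. Both scores will be low, and you could wrongly decide that prediction cannot be improved.

Expect roughly a fifth of the variance explained either way. It is a particular fact of this preparation that extra channels add nothing to one near layer 4, whereas tuning the numerator raises the score by about half. Before buying probes, search that channel's bands in each recording, with lower limits starting at 1 Hz and upper limits from 5 to at least 40 Hz. Select by five-fold cross-validation on 70% of trials, test on the rest, and make that score the one any probe must beat.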